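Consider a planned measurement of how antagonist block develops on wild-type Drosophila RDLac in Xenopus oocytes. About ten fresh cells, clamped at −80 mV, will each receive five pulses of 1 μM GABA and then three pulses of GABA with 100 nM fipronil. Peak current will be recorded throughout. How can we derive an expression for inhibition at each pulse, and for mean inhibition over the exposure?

A hasty average of raw currents would confuse receptor expression with drug effect, giving the most weight to cells with the most channels.

Write the stable fifth baseline peak as I₀ = N × i × p, where N is channel number, i is single-channel current and p is peak open probability. On drug pulse k, the peak becomes Iₖ = N × i × p × fₖ, where fₖ is the factor contributed by the drug. With negligible drift, division cancels the cell's own properties, leaving fₖ = Iₖ/I₀. Percent inhibition is then Bₖ = 100 × (1 − Iₖ/I₀).

Averaging over pulses misleads when Bₖ changes sign. That happens when 100 nM lotilaner first reaches these receptors together with 1 μM GABA: the first peak grows, the second shrinks, and the terms roughly cancel. The drug here is fipronil, which inhibits wild-type RDLac from the first pulse, so all three terms have the same sign.

Proceed as usual. Plot the across-cell mean of Bₖ against pulse number, and report (B₁ + B₂ + B₃)/3 as mean inhibition over this exposure.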